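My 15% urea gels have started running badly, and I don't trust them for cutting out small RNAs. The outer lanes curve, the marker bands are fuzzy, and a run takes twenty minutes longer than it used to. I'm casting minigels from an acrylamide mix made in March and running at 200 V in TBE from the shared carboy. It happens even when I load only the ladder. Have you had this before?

My best bet is the shared TBE, with the old acrylamide mix a close second. A slower run at the same voltage suggests that the buffer or gel has changed, and the bad ladder-only runs clear your samples.

1. The TBE may be wrongly diluted or made from precipitated stock. Buffer that is too strong, or mismatched with the gel, causes heating and distorted migration. Make your own and use the same strength, usually 1×, in the gel and tank.

2. The mix may have aged. Urea and acrylamide break down into charged products, which spoil resolution. Make fresh 15% acrylamide (19:1) with 7 to 8 M urea, warming only gently to dissolve it.

3. Polymerisation may be poor because of old APS or TEMED, especially if the wells are ragged. Use about 50 µl of fresh 10% APS and 5 to 10 µl of TEMED per 10 ml, and allow 45 to 60 minutes.

4. The inner chamber may be leaking. Fill it with the outer tank empty, watch for ten minutes, and reseat or replace the gasket if the level drops.

Do the leak test first, then cast one gel from the old mix and one from new, both with fresh APS, and run ladder on each in fresh TBE. If both are good, blame the carboy or old APS. If only the new one is good, discard the March mix. If both are bad, try another tank and power supply. Precast 15% TBE-urea gels will keep you going meanwhile.

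Pre-run for 20 to 30 minutes, flush the urea from the wells just before loading, and drop to 150 to 180 V if the lanes still curve. Hold your real samples until the markers bracketing your cut are sharp, then use the central lanes.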